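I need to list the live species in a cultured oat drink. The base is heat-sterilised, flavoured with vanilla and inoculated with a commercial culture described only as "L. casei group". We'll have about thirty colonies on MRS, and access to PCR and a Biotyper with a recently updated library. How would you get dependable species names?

You're asking to separate very close relatives, and the quick route does so by resemblance to stored examples. A strain unlike its own species' examples may land on a neighbour, however many examples there are. Your industrial strain could be such a case, leaving a false name on your list and the true one off it.

That is a possible explanation for a known quirk of the stock 3.1.66 library. Directly spotted supplement isolates called L. zeae at 1.7–2.0 are most likely L. rhamnosus, although it has thirteen reference spectra. For your drink and newer library, this is only a suspicion.

To settle it, spot the colonies and record both names and scores. Test any weak L. zeae first with L. rhamnosus primers known to exclude L. zeae and L. casei. Use L. rhamnosus as the positive control, with those two and L. paracasei as negatives, and confirm positives by an independent assay before listing them.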